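A little salt can make a guanine-rich DNA strand fold so tightly that it runs through a gel like a shorter piece. Researchers seeking self-cutting DNA can then collect intact strands, round after round. Anything that lands where a product is expected tends to inherit its name.

Consider a question from cell biology.

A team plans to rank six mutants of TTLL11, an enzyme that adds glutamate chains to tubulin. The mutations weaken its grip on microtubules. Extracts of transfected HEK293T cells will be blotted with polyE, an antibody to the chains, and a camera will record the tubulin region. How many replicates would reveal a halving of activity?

That depends on what is being counted. A signal defined by location includes whatever else stops there, and repetition reproduces the error. The equivalent of the folded DNA is an unidentified protein between α- and β-tubulin, which these weakly binding enzymes still modify. If it supplied, say, 40% of the normal signal, a true halving would read as 70% activity.

Unlike a fold, this extra protein can't be removed by heating. The team should first run a pilot on a gel that separates the tubulins, locate each with its own antibody, and measure polyE on β alone, relative to total tubulin. The band just below α may be the intruder, which must be excluded. They can then choose the number of replicates from the scatter of the β measurements across independent transfections.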